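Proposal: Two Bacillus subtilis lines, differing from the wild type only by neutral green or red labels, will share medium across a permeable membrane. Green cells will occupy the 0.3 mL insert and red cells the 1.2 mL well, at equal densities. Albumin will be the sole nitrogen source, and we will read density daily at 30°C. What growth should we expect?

Review: This resembles arrangements in which a small compartment feeds a large one by external digestion. Those can collapse, probably because cells making no enzyme drain the supply. Were the red line protease-deficient, these volumes would give 80% non-producers, enough to risk stopping both lines. That outcome varies among labs and organisms, and would need testing over several ratios and albumin concentrations, each grown to plateau.

Here, however, both lines secrete protease normally. The non-producer fraction is zero whichever goes in the insert, so every consumer is also a supplier. Expect growth on both sides, which your daily readings will check. Proceed as written, allowing about nine days.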